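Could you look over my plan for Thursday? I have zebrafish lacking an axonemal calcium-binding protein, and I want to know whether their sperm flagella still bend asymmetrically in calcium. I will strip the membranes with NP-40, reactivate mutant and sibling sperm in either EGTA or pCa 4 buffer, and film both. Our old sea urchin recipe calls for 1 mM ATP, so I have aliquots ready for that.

Dilute those aliquots, or even the sibling sperm may lie still in calcium. Extra ATP quickens zebrafish flagella but leaves fewer beating, and at pCa 4, just 150–200 µM can stop them all.

Before Thursday, try sibling sperm at 50, 100, 150 and 200 µM ATP in both buffers, always including 50 µM ADP to make frequencies more uniform. Count the fraction beating separately from speed. Use whichever concentration gives the most steady beaters at pCa 4, probably about 50 µM, for both genotypes and buffers. The cutoff is thinly documented, so trust your counts.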